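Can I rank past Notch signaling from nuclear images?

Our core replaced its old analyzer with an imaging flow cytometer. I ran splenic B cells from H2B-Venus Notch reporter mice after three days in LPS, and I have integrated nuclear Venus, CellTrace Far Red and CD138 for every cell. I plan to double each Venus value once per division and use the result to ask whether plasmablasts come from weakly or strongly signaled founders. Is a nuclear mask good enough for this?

That calculation would probably assign your plasmablasts to weakly signaled founders even if their founders signaled strongly. A better mask cannot help. At equal division number, cells with more CD138 are more often Venus-low. Also, about half of marginal zone cells start dim despite high Hes1, and these appear the more primed to differentiate.

Take one dye peak, bin it by CD138 and compare the percentage of Venus-low nuclei. A rise means that division count cannot explain brightness by itself.

Next, image fresh marginal zone cells. If there are two peaks, gate at the valley and report the dim percentage and bright median separately. Sort both fractions, measure Hes1 or Dtx1, and culture them apart. Those genes have other regulators, so they only provide supporting evidence.

Compare background-subtracted Venus with F0/2^n, where F0 is the starting signal and n is the division count, wherever that prediction exceeds background. Lower values suggest extra loss, and higher values suggest new synthesis. The evidence is correlative, so you need this control to distinguish loss from preferential differentiation of dim founders.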